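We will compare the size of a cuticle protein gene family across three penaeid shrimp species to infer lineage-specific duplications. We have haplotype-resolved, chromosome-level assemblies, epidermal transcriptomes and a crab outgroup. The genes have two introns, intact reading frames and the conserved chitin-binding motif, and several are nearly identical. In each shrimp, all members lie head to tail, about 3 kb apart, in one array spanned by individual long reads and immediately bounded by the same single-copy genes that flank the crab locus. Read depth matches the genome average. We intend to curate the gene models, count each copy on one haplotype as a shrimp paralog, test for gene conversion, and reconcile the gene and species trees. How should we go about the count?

Several nearly identical genes make me ask first whether they are separate loci. Could two alleles have been assembled side by side as duplicates? That would divide the reads between the copies, lowering depth toward half, and no single molecule would support the arrangement. Here depth matches the genome average and individual long reads span the array. Counting one haplotype also keeps alleles out of the total. Could similar copies have collapsed instead? Then depth would rise and the spanning reads would contain more units than the assembly, so the same evidence answers that.

Might some copies belong to a contaminant or be processed transcripts inserted into the genome? They sit on continuous molecules between the same single-copy genes that flank the crab locus, which establishes both their shrimp origin and the correspondence of the locus across species. Two introns argue against retrocopies, and intact reading frames with the chitin-binding motif give me no reason to suspect decayed fragments. Annotation software can fuse neighbors only 3 kb apart, but the planned curation with epidermal transcripts addresses this. Nearly identical copies need not each have uniquely assignable transcripts, since their genomic positions distinguish them.

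Does near identity necessarily mean recent duplication? No, because gene conversion can homogenize old tandem copies and make them group by species in a tree. That affects the inferred timing of duplications, but leaves the number of physical genes unchanged, and a conversion test is already planned alongside reconciliation. The crab supplies the outgroup needed to root that comparison.

I am confident that the count can proceed as planned. In each species, take one haplotype, work from one flanking gene to the other, and count every curated gene model once as a paralog, including the nearly identical ones. Then test for conversion and reconcile the gene and species trees to place the duplications.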